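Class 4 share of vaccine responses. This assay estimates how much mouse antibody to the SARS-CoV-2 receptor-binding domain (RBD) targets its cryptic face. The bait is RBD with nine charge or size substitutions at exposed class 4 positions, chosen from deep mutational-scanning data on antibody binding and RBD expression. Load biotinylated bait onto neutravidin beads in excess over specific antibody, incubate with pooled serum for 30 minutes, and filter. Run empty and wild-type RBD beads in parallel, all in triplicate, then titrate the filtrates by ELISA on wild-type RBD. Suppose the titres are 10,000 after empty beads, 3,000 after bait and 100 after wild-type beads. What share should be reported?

I first need to work out what stays in the filtrate. The bait should remove antibodies to the unchanged surfaces and leave those that need the original class 4 residues. Wild-type beads define the floor, so I get (3,000 − 100)/(10,000 − 100), or about 29%.

Could nine substitutions misfold the bait, leaving other antibodies behind? That would inflate my estimate, but these are exposed positions chosen with expression data, and the bait removes about 70% of the binding activity. With bait in excess, a modest misfolded fraction would hardly matter. I would need widespread loss of another epitope, which seems unlikely, although binding by class 1, 2 and 3 monoclonals would confirm that.

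Might some class 4 antibodies still bind the bait? A few could, lowering the estimate, but nine disruptive changes chosen from escape data should defeat most. I also see little reason to blame the incubation time or bead capacity, since wild-type beads remove 99% under the same conditions.

I would report about 29%, or roughly 30%, of the pooled serum's RBD-binding titre as directed at the class 4 cryptic face, as defined by these substitutions. That is a share of ELISA binding activity, which need not equal the share of antibody mass or neutralization.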